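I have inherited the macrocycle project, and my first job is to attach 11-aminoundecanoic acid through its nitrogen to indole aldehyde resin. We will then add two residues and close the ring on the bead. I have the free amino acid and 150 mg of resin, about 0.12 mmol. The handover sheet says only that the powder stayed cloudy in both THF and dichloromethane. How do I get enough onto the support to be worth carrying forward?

I need a reductive amination in something that dissolves this powder. Acetic acid will protonate the amine, but 3:2 acetic acid/methanol works with excess amino acid.

My instinct in acid is to dehydrate with trimethyl orthoformate. That could cost about two thirds of the loading available with 3 Å molecular sieves, so I will use sieves. The evidence is limited and the cause unsettled, but a small parallel reaction would check it for my chain.

I will dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid, add it to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol, and shake for 18 hours at 37 °C. Next I will decant the suspension off the sieves, recovering stragglers with the same supernatant. Only then will I add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Hydrogen and possible HCN mean a vented tube, a hood and cyanide waste.

After washing and Fmoc protection, I will measure loading by Fmoc release.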